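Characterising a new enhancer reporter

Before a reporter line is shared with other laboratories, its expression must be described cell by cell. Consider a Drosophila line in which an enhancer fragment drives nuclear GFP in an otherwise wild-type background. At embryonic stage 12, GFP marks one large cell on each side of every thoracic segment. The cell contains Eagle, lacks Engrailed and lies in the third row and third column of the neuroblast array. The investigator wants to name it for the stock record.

The classical map offers four Eagle-positive candidates, NB2-4, NB3-3, NB6-4 and NB7-3, and position suggests NB3-3. That list fits the abdomen, but a thoracic hemisegment has five such cells. The fifth, provisionally named NB3-4, occupies row three, column three, and NB3-3 lies one place lateral to it. Eagle, Engrailed and Runt cannot separate these neighbours. Msh, also called Drop, can.

1. Collect stage 12 embryos in which delamination is complete. Older embryos give lower counts, because thoracic NB6-4 and NB7-3 die around stages 13 to 15.
2. Stain for GFP, Eagle, Msh and Engrailed. Include Deadpan if possible to distinguish neuroblasts from progeny, but never at the expense of Msh.
3. Image T1 to T3 and several mid-abdominal segments. Avoid gnathal and terminal segments, whose arrays differ.
4. Set aside the posterior, Engrailed-positive NB6-4 and NB7-3. State whether your totals include abdominal NB6-4, which is a glioblast.
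5. Locate the remaining Eagle-positive neuroblasts, expecting three in the thorax and two in the abdomen. If the thorax shows only two, search for a faint or merged nucleus.
6. Assign the Msh-negative cell as NB3-3, confirming with Ems antibody if needed.
7. Assign its Msh-positive medial neighbour as NB3-4. This cell also expresses Eyeless, which NB3-3 lacks.
8. Assign the Msh-positive cell anterolateral to NB3-3 as NB2-4.
9. Check that the same embryo's abdomen has no neuroblast positive for both Eagle and Msh medial to NB3-3.
10. Overlay GFP and record which cell carries it.

If GFP lies in the medial Msh-positive cell, distributing the stock as an NB3-3 reporter would send its users to the wrong lineage. Enter the markers beside the name, since other maps use "NB3-4" differently. The evidence for this cell is still narrow and its detection rate is unknown, so estimate that rate by scoring your own embryos by hand.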